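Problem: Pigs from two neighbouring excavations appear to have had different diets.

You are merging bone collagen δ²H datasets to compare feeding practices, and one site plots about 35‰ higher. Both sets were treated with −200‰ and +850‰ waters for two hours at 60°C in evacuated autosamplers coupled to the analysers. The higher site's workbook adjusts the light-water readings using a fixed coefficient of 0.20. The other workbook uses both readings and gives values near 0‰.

Check the correction before interpreting diet. That coefficient assumes 20% exchangeable hydrogen, whereas collagen equilibrated online in this way typically shows about 6%, roughly 5–10%. With these values, the mismatch alone can create the whole 35‰ offset.

Literature fractions of 17–25% were mostly obtained offline and may include re-adsorbed moisture. Substituting half that amount for milder conditions would generally leave some bias.

1. Retrieve the paired readings. Differences around 60–65‰ are ordinary for these waters, whereas 20% exchange would require about 210‰.
2. Confirm that the standards were acceptable, with precision around 2.5‰.
3. Compute f = paired difference/(1050α) for every pig, using one stated fractionation factor α for both sites.
4. Obtain δex = α(δwater + 1000) − 1000 and recalculate each result as (δtotal − fδex)/(1 − f).
5. Compare the sites again, and interpret only the difference that remains.

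Not every laboratory finds such low fractions, so let your own pairs settle the matter. Where a second reading is missing, rerun the sample with both waters instead of assuming 6%.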